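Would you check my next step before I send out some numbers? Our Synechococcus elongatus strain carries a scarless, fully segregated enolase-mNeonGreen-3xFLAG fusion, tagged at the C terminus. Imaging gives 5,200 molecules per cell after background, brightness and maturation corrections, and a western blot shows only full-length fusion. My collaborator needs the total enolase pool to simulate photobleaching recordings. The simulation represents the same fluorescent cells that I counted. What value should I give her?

A hasty doubling of your count would put twice as much enolase in the simulation as those cells contain. That adjustment has a place when a count from a tagged strain is used to estimate wild-type abundance. In S. elongatus, limited evidence suggests that this C-terminal tag leaves about half the usual amount of protein, so one would then divide by a tagged-to-wild-type ratio of roughly 0.5.

Your collaborator is modeling the very cells you counted. Any effect of the tag on abundance is already part of both the count and the recordings, and no inference to wild type is being made. Give her 5,200 molecules per cell.

Send the cell-to-cell spread and calibration uncertainty with it, or individual counts if she fits each recording separately. Include the mature fraction you used, so that she can multiply the total by that fraction to set the initially fluorescent pool. Confirm that the counts came from frames taken before bleaching, and label the value as enolase fusion molecules in this strain under your growth conditions.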